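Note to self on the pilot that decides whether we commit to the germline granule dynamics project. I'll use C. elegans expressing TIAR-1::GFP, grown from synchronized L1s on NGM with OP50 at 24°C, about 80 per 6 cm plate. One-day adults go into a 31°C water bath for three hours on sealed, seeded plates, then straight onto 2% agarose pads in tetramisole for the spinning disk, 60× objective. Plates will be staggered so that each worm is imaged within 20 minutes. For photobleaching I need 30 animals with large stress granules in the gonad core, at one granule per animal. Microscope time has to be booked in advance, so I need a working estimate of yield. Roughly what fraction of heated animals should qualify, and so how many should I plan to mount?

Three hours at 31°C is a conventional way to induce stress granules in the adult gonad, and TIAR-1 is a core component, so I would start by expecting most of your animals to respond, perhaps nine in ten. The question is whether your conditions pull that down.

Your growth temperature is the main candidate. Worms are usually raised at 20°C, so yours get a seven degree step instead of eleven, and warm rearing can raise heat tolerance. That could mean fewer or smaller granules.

Either would cost you animals, since you can use only large ones, so I would weigh what the warmth buys you against that risk. Its usual purpose is to limit silencing of germline transgenes. That helps you see the protein, but says nothing about whether it will condense. If your reporter is visible at 20°C, you have little reason to depart from the conventional conditions.

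Reasoning takes me that far, but cannot put a number on the penalty. It is simply an empirical fact about this heat shock that growth at 24°C leaves most gonad cores with small granules or none, even though the oocytes respond normally. You should expect fewer than one animal in ten to qualify as planned, which means mounting several hundred to find 30.

I would instead raise the worms at 20°C from hatching and keep the rest of your protocol. About 85% should then qualify, so 36 animals would supply 30 on average, and booking for 45 allows for some hidden gonads and drifting granules. Heat one trial plate first and confirm that most cores contain large granules. If the GFP silences at the lower temperature, switch to an endogenously tagged TIAR-1 strain before you book.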